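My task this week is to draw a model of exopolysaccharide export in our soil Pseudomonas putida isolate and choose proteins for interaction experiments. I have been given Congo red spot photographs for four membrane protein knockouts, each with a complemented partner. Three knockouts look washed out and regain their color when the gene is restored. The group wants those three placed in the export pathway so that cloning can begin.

Spot color arises from both growth and dye binding. Routine Congo red doses can stunt envelope mutants, and restoring the gene also restores tolerance, so my model could include proteins unrelated to export.

Before drawing it, I will count colonies from triplicate dilution series and compare each knockout's plating efficiency (CFU/mL with dye divided by CFU/mL without) with the parent's. I will also run separate trypan blue and calcofluor white plates alongside a polysaccharide-negative control. Knockouts that grow comparably but stain weakly on both remain candidates. Dye sensitivity alone earns no place in my pathway.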